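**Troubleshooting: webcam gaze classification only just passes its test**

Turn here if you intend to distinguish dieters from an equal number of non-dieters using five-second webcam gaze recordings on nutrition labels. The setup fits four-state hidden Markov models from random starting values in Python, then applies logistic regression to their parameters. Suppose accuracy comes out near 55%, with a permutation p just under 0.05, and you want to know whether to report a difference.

**Possible problem.** The verdict could depend on the starting values. For two-second gaze on film stills, three-state SMAC with HMM fits followed by within-condition scaling, one principal component and linear discriminant analysis vary by a few accuracy points between seeds, which flips weak significance. Your webcam setup is not established as affected or safe. If it behaves similarly, your permutation test would give no warning, since it never refits the gaze models.

**Check.** Learn all preprocessing and the classifier on training data, without scaling groups separately. Refit every model under ten seeds fixed beforehand. Cross-validate each with real labels and one shared set of 2,000 participant-level shuffles. If shuffled accuracy clearly exceeds 50%, review preprocessing, use fewer features and start again. Test the median across images against shuffled medians too.

**Action.** List mean accuracy, shuffled accuracy and p for all seeds. Report a difference when all are significant and their spread is small beside the margin over chance. Otherwise, inspect images scoring far below chance, and label any result whose significance flips as fragile.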